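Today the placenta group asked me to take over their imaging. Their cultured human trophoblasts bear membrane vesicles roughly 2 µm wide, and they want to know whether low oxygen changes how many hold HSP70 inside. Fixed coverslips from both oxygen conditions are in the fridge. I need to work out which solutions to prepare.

Detergent strength matters most. Routine permeabilization could strip these coverslips, given that macrophage vesicles can let go at merely 0.01% SDS and 0.004% Triton X-100. My starting solution will be PBS with 0.0015% SDS and 0.0006% Triton, left on for 8 minutes at room temperature, followed by one delicate rinse and detergent-free staining. Perhaps half the vesicles will vanish regardless, so I must tell the group that the original numbers were higher. I cannot assume trophoblasts behave like macrophages, so spare coverslips come first, to check antibody entry and before-and-after vesicle counts.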